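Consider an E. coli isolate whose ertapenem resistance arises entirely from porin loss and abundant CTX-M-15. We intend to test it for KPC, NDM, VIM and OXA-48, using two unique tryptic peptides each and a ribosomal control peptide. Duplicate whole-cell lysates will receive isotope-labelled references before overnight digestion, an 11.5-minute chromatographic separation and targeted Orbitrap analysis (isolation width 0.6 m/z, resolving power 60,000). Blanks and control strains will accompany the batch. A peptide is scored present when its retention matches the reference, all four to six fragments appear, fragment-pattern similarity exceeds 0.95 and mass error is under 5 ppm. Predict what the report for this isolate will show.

An 11.5-minute separation is short for a whole-cell digest, so unrelated peptides will elute alongside the targets. To be scored, however, one would have to fall within the 0.6 m/z window, match the reference's retention, and yield every fragment within 5 ppm in the right proportions. That combination is vanishingly unlikely. CTX-M-15, however abundant, lacks these unique sequences, and porin loss creates none.

The report will show all eight carbapenemase peptides absent in both duplicates, with the ribosomal peptide and labelled references detected. This is a valid negative for KPC, NDM, VIM and OXA-48 in an isolate that remains ertapenem resistant by a mechanism outside the panel.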